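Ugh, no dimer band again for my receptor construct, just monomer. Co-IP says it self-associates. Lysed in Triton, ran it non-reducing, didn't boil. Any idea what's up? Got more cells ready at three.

Most likely the dimer is non-covalent and SDS is pulling it apart. Skipping reducer preserves disulfides, but SDS breaks most other contacts even without boiling, so a monomer band is quite compatible with your co-IP.

At three, cross-link the intact cells before lysis. Wash two or three times in cold PBS, since Tris and medium will consume the reagent. Add freshly dissolved BS3 at 0, 0.5, 1 and 2 mM in PBS for 30 minutes on ice, then quench with 20 to 50 mM Tris, pH 7.5, for 15 minutes. Let the vial warm before opening, because moisture kills it. BS3 only reaches the surface, so if the receptor is mostly internal or has few extracellular lysines, use DSS from a fresh DMSO stock. DSP also works, provided you keep the gel non-reducing. If there's a ligand, include wells with and without it.

Lyse as usual, warm in sample buffer at 37 °C for 15 to 30 minutes, and run a low-percentage or gradient gel. Use wet transfer and keep the top of the gel, as large dimers transfer poorly. You want a discrete band near twice the monomer size that appears with cross-linker. A smear in the well means you've used too much. If you have nothing else, 1% formaldehyde for 10 minutes, quenched with 125 mM glycine, is worth trying, but don't boil it.

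If you expect a disulfide-linked dimer, add 10 to 20 mM N-ethylmaleimide to the wash and lysis buffer to stop disulfide shuffling, and keep well away from lanes containing reducer.

Freeze a spare untreated pellet too. If cross-linking shows nothing, solubilise that in 1% digitonin and run blue native PAGE, since suitably placed lysines aren't guaranteed. Should that also give monomer, the co-IP may reflect a bridging partner or association after lysis. Expressing the two tagged versions separately and mixing the lysates will test the latter.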